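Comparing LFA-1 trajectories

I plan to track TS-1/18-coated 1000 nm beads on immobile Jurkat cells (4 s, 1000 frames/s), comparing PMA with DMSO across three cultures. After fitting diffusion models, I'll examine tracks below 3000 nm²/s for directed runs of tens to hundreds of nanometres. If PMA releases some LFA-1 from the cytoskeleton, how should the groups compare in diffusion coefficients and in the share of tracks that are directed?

Let's put the distances side by side. A receptor coupled to actin moving at roughly 10–100 nm/s travels 40–400 nm in our four seconds. Could drift imitate that? A settled microscope drifts at roughly a nanometre per second or less, giving only a few nanometres per track, and the cells are immobile. Drift would need to be ten to a hundred times faster to explain the runs, and it has no reason to favour one treatment. A bead stuck to the coverslip would readily show such a fault.

Next we compare transport with chance. At 3000 nm²/s, the root-mean-square displacement over four seconds is about 220 nm, while at 100 nm²/s it is 40 nm. Short runs near our cutoff can therefore be Brownian excursions, whereas sustained runs in more tightly held tracks will stand out. We should judge direction against each track's own diffusion and localization noise. This limits how many runs we detect, but shouldn't reverse the comparison.

Could the bead's drag hide release? A 1000 nm sphere in water diffuses at roughly 500,000 nm²/s, over a hundred times our cutoff. Nearby surfaces and multivalent binding will slow it, and one anchored receptor can hold a whole bead, so the contrast may be muted. With sparse antibody coating, there is still ample room to see released receptors at tens of thousands of nm²/s.

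If PMA releases some LFA-1, we should see diffusion coefficients shift upwards, mainly through a larger mobile population and fewer tracks below 3000 nm²/s. Because directed runs depend on cytoskeletal coupling, they should make up a smaller share of all tracks with PMA than with DMSO. Among the tracks that remain slow, the directed share need not change, since those receptors are still attached, so we should use all tracks as the main denominator.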